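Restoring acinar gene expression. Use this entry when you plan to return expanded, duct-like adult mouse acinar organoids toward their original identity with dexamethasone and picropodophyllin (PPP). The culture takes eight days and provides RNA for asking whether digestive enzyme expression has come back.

Differentiation drugs usually stay in until harvest, but here that sacrifices the strong late rise in enzyme mRNA.

1. Give 10 µM dexamethasone and 0.2 µM PPP in supplemented EGF-free base to start redifferentiation.
2. **Remove both on day 4.** From then on, dexamethasone lowers Amylase and Cpa1, and PPP lowers Amylase.
3. Continue all base supplements, since omitting nicotinamide weakens recovery.
4. Harvest on day 8. Krt19 and Mki67 fall even if the drugs stay in, so score the culture by Amylase and Cpa1.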